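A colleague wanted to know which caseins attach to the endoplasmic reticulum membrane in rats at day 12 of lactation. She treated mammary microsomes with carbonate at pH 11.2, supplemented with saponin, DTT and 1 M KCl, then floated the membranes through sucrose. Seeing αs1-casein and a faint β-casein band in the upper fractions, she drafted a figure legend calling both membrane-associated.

The legend is premature. Even supplemented carbonate extracts casein-filled microsomes incompletely, and the leftovers can float.

She should dissociate the micelles while permeabilising fresh microsomes, using 0.1% saponin in 25 mM HEPES-KOH pH 7.4, 20 mM EDTA, 150 mM NaCl, 5 mM DTT and 0.3% Tween 20. After 30 minutes at 4°C with protease inhibitors, she should pellet, wash and refloat them. Expect β-casein to clear while some αs1-casein stays. Because support for this improvement is qualitative, she should verify that soluble protein disulfide isomerase leaves and calnexin floats.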